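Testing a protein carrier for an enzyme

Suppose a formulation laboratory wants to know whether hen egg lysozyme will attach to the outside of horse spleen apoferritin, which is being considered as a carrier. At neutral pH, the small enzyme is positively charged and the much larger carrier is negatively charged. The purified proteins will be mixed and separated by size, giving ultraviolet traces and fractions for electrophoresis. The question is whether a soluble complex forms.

Oppositely charged proteins should be tested in almost salt-free buffer before binding is ruled out. Salt weakens charge attraction, and a moderate reduction may be insufficient. Adenovirus C5 hexon and human lactoferrin remain together at 5 mM NaCl but largely separate at 10 mM. That limit is known for one pair, so it must be checked for other proteins, resins and pH values.

1. Dialyze portions of both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Keep other portions in the usual buffer.

2. Count all the ions. This HEPES contributes about 7 mM ionic strength, whereas 20 mM phosphate contributes over 40 mM. A 150 mM NaCl stock making up 3% of the mixture nearly doubles its NaCl.

3. Mix with lysozyme in twofold molar excess over apoferritin, and leave for five minutes on ice. Check for precipitation. Proteins that aggregate without salt are unsuitable for this method.

4. Run on Superose 6 Increase in the matching buffer. Test the mixture and each protein alone at both salt levels.

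5. Examine the fractions by SDS-PAGE. Binding is indicated by lysozyme traveling with apoferritin, in fractions where it is absent when run alone. A missing lysozyme peak proves nothing, because a free basic protein can stick to the resin at low salt.

6. Look for unbound enzyme in a high-salt wash, and re-equilibrate afterward.

7. Confirm low-salt binding without resin, for example by native mass spectrometry in similarly dilute ammonium acetate. This excludes a pure column artifact, but does not establish specificity or binding in the body.

If the proteins co-elute in both buffers, keep the usual salt. If they co-elute in neither, test in solution before rejecting the carrier. If they co-elute only at 5 mM, raise NaCl in small steps to find the limit, and work below it.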